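A methyl group can be missing from several places on the cyanobacterial toxin microcystin-LR. Some of the resulting isomers share their mass, chromatographic retention and routinely monitored fragments, so an assay for one also counts others while passing its identity checks. Tests of shared features cannot tell relatives apart, however many agree.

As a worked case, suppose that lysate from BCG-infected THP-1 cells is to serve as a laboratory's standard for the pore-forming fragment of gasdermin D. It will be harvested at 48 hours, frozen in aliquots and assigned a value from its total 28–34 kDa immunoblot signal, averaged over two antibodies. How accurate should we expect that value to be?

This value also depends on properties that related molecules can share, so it may include them all. The size window corresponds to mass and retention, and the antibody sites to the monitored fragments. Any error from this source will be upward, and will pass into every measurement calibrated against the standard.

Mycobacteria-infected THP-1 cells can yield two bands in this window. Two different antibodies bind both, but only the upper matches the pore-forming fragment. If their intensities are equal, the assigned value doubles. Unlike the isomers, these can be distinguished with careful separation. Treat differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes. Run this reference alongside on a well-resolved 12% gel, and assign the value from the matching band only.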